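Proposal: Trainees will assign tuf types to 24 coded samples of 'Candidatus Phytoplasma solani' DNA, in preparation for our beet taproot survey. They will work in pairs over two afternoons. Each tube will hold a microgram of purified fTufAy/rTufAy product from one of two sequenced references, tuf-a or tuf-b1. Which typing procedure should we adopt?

Review: Sorting known positives with a further test can lose samples or merge categories, provided that there is a detection step to fail or a category that the test overlooks. In beet extracts both are possible. The standard tuf PCR can miss nearly half, for unknown reasons, and tuf-d passes for tuf-b, hence the use of rescue primers and TaiI.

Your tubes, however, contain finished amplicons of two known sequences. Nothing remains to be amplified, and none can be tuf-d. Use the ordinary HpaII digest alone, at 37°C, run the fragments on 8% polyacrylamide, and have trainees match each lane to the two digested references.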